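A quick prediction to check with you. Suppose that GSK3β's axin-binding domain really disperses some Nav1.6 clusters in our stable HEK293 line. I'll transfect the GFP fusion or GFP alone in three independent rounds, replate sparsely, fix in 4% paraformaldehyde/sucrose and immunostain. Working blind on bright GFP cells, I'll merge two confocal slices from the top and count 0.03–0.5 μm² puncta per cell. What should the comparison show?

Let's start with what makes a punctum. We count a patch where antibody fluorescence rises above threshold over an area equivalent to a circle roughly 0.2 to 0.8 μm across. When a cluster disperses, its channels spread into dim background and it leaves the count, even if total channel abundance stays the same. If the domain did nothing, we would expect similar counts in both groups, since both undergo the same transfection, replating, fixation and selection for bright GFP.

Could cell size imitate dispersal? A smaller cell offers less membrane, so we would count fewer puncta at the same density. But a 30% drop would need about 30% less sampled area, consistently across three rounds. We are sampling two slices at the top of sparsely plated cells from one line, and we have no particular reason to expect the fusion to shrink that cap so much. Measuring its area in the same images will let us confirm this.

We should also ask what else falls in our size window. Antibody specks and channel-containing vesicles just beneath the membrane can both count, but a background shared by the groups would dilute the percentage drop without reversing it. Large clusters breaking into countable fragments could raise the number, but that would require many clusters above 0.5 μm² and fragments that stay bright. Our window covers the small puncta we would ordinarily expect, so loss into diffuse staining is more likely.

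We should therefore see fewer Nav1.6 puncta per cell with the axin-binding domain fusion than with GFP alone, using identical acquisition settings and thresholds. Since only some clusters disperse, we expect a partial reduction with overlapping distributions, and puncta per unit area should fall too. The count would not by itself distinguish dispersal from loss of channel from the surface, but given your premise, it should go down.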